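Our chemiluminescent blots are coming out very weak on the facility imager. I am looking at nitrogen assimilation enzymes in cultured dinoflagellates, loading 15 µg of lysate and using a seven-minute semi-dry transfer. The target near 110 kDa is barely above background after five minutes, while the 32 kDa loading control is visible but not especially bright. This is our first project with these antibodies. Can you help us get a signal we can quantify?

My best bet is that seven minutes transfers too little of your 110 kDa protein. The modest loading control suggests that the antibody or substrate conditions also need work.

First, stain the membrane with Ponceau and the transferred gel with Coomassie. If large proteins remain in the gel, switch to an 8% gel and wet transfer at 100 V for 90 minutes with cooling, or 30 V overnight in the cold room. Use Tris-glycine with 10% methanol and 0.02% SDS, and methanol-wetted PVDF. If you only have semi-dry, try the high molecular weight program or 10 to 15 minutes.

If transfer looks good, titrate the primary at 1:500, 1:1,000 and 1:2,500 overnight at 4 °C, with secondary at 1:10,000 in azide-free buffer. Compare milk with 3% BSA, since milk can suppress weak signals. A high-sensitivity ECL substrate is often the easiest gain, and you can try it on your existing membrane. Check that the imager is using an open aperture, no emission filter and about 4 × 4 binning.

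If both gel and membrane stain faintly, suspect the extract, because dinoflagellates can be hard to break and pigments can inflate protein readings. Bead beat cold with protease inhibitors, check breakage under the microscope and load 30 to 40 µg. If only the target stays weak, it may simply be scarce. In Symbiodiniaceae, nitrate reductase can be barely detectable during steady growth on nitrate. If that is your target, try inducing it with four days in nitrogen-free medium, then 500 µM nitrate for three to six hours in the light. Other dinoflagellates may differ, so run uninduced cells alongside. Include an extract from the species the antibody was raised against, since a strong band there points to low abundance or poor cross-reactivity in yours, and you may need another antibody.

For the next run, I would combine wet transfer and better substrate with 5, 10, 20 and 40 µg of pooled lysate. Choose a load where signal rises proportionally without saturating, and normalise to total protein, as nitrogen treatments can shift your loading control.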